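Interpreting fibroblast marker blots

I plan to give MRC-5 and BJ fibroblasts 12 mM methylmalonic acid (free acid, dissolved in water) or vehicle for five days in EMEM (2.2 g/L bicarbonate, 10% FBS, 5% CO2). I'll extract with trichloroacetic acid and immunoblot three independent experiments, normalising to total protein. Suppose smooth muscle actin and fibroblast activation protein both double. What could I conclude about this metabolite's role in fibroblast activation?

I first need to ask what the free acid does to this medium. Methylmalonic acid has two carboxyl groups, with pKa values near 3.1 and 5.8, so 12 mM releases almost 24 mM of protons. Your 2.2 g/L bicarbonate is only about 26 mM. Most of it will be converted to CO2 and lost, and 10% serum adds little buffering. With roughly 3–4 mM remaining under 5% CO2, I estimate a pH around 6.5, against about 7.4 with water. The incubator cannot restore that bicarbonate, and cellular lactate will lower the pH further.

Is that enough to matter? Five days at that pH can slow growth, stress fibroblasts and favour activation of latent TGF-β, which can raise both markers. Acidity also increases entry of the protonated metabolite. Both cell lines would share this problem, and total-protein normalisation would not remove it. Trichloroacetic acid worries me much less, since it arrives at harvest and treats both groups alike.

I could conclude only that methylmalonic acid plus substantial acidification raises these markers. The doubling would not establish a specific role for the metabolite, although one remains possible. I would neutralise the stock with about two equivalents of NaOH and confirm matching pH after equilibration and at harvest. I would compare it with vehicle, an osmotic control of about 18 mM extra NaCl, and medium acidified with HCl to the original treatment's pH. If neutralised methylmalonate still doubles both markers and salt does not, that supports an effect independent of acidity.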